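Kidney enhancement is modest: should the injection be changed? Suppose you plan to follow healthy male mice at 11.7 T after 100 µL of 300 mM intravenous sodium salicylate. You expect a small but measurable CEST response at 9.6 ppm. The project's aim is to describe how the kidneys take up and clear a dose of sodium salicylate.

Changing agents makes sense when salicylate is only a means of brightening the kidneys. Under these conditions, equimolar aspirin DL-lysine delivers around threefold more contrast, despite having to become salicylate first.

Here, however, sodium salicylate is the drug under investigation. Substituting aspirin would give you a curve reflecting another formulation's delivery and conversion, which would not answer your question. Record a baseline, image dynamically at ±9.6 ppm, and subtract the baseline asymmetry, continuing long enough to follow the decline. Keep injecting sodium salicylate as planned.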